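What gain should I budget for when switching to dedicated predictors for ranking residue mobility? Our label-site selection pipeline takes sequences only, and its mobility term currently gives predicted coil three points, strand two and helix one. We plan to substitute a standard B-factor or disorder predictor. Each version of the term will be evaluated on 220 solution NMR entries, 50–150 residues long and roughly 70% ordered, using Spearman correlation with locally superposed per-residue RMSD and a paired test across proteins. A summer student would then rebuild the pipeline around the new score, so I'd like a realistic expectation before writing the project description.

What does the target actually measure? Spread in an NMR ensemble reflects both motion and a shortage of restraints. Residues packed against their neighbours give many distance restraints and converge. Tails and loops move, average away their signals and scatter. Local superposition then removes much of the movement of whole segments. What remains is largely high in coil, lower in strands and lowest in helices.

Doesn't the current score already say that? It does, in exactly that order. Helices hold themselves rigid through local hydrogen bonds, so local fitting particularly favours them. The crude baseline is probably strong on this test.

Do its ties leave much room? Less than I might assume. Three similarly sized groups, perfectly ordered, can reach a Spearman correlation of about 0.94. A continuous score helps only if it ranks residues correctly within those groups.

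Would the dedicated tools do that? A disorder predictor should recognise floppy tails, which is a real advantage. But about 70% of these residues are ordered, and smooth disorder scores tend to blur short loops. B-factor predictors learn from crystals, where neighbouring molecules restrain loops and the most mobile residues are missing. Either tool could gain in some places while discarding useful structural contrast elsewhere.

Is sample size a worry? No. With 220 paired proteins, even a difference too small to change any label site could be significant.

I would budget for no gain. My rough expectation is a change in mean Spearman correlation within about 0.05 either way, and a larger loss would not surprise me for a disorder predictor. I am fairly confident that there will be no large jump, and less sure of that range. Write the project as a comparison first, and make the rebuild conditional on a gain fixed in advance, such as 0.05 over the existing score.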